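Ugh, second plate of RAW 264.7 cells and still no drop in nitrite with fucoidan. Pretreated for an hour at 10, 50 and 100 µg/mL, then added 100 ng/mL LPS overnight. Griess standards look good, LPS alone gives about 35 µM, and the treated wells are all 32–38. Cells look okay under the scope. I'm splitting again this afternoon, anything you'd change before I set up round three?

I'd add controls before repeating it, because this fucoidan may simply not suppress nitrite. Some preparations stimulate macrophages, either directly or through contaminating endotoxin.

Run each dose without LPS. If nitrite rises, compare with and without polymyxin B (10 µg/mL), which should reduce an endotoxin response. Include LPS plus 1400W (10–25 µM) to confirm that you can detect inhibition.

Your LPS dose could also be swamping a modest effect, so try 10 ng/mL alongside 100. Extend fucoidan to 200 µg/mL, keep it present throughout, and run a viability assay after collecting the supernatants.

If 1400W works and fucoidan stays flat at both LPS doses, accept the negative for this batch and try one from another species or supplier. If yours is an unverified purchased lot, confirm fucose and sulfate before reporting the result, since powder sold as fucoidan can contain little or none.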